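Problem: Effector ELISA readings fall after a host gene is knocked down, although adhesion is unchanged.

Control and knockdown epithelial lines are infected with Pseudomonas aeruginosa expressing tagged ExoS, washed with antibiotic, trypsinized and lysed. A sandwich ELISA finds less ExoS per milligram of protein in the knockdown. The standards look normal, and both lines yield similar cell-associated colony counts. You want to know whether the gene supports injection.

Possible cause: The knockdown takes up fewer bacteria. Trypsin spares ExoS contained in or secreted by internalized bacteria, and the ELISA reads it together with ExoS injected from the surface. Even with this largely extracellular species, lines that bind equally can differ severalfold in uptake. Total colony counts hide that difference.

What to do:

1. Infect both lines on chamber slides using the ELISA's medium, dose and duration. Include an earlier sample, before rounding makes scoring difficult.
2. Apply an antibody against the bacterial surface while host membranes are intact. Fix, permeabilize and label all bacteria with a second fluorophore. Stain the tag and actin too.
3. Score doubly labeled bacteria as external and those with only the second fluorophore as internal. Cover roughly 150 cells per condition over independent experiments. Tag concentrated around internal bacteria suggests secretion from within.
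4. Divide the knockdown value by the control value for ExoS, internal bacteria per cell and external bacteria per cell. This is the deciding comparison: if ExoS falls in proportion to internal bacteria, suspect uptake. Expressing ExoS per external bacterium leaves the internal contribution in the reading.
5. Repeat the ELISA and counts for each strain or treatment, since ExoS itself affects entry. Plot ExoS against uptake, and see whether conditions with matching uptake give matching readings.
6. Blot for the RalA mobility shift. Undiminished modification in the knockdown warns that the ELISA may not reflect ExoS reaching its targets.

Interpretation: When readings track entry, report reduced cell-associated ExoS alongside reduced internalization. When entry is negligible or unchanged, a role in injection remains plausible. Support for this check is limited and correlative, so it provides no correction factor. It cannot show how much ExoS is still inside bacteria or rule out an accompanying injection defect.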